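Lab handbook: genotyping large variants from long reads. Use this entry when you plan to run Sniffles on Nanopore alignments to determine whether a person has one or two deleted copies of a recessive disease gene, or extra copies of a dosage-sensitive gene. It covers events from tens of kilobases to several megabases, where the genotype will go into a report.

1. Test a known large variant, as performance may vary by gene and version.
2. Run the defaults, then `--long-del-coverage 1.5 --long-dup-coverage 1.1`. The default coverage filter can discard the larger of two deletions, making a compound heterozygote resemble a carrier.
3. Check added calls against junction reads and depth, in case they are false.
4. Plot depth across the gene and flanks to expose uncalled changes.
5. Use optical mapping for large gains, which can remain uncalled after tuning and realignment.
6. Report the genotype only when every clear depth shift is explained.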